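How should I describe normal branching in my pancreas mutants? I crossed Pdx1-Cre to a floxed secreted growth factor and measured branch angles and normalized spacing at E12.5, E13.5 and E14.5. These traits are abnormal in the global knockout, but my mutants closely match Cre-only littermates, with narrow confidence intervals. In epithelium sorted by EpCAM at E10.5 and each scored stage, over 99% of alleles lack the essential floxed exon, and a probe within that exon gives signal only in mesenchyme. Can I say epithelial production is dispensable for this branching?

The usual approach is to read a normal conditional knockout as showing that the tissue can do without the gene, and its flaw is that the gene may never have been fully removed. When deletion is unmeasured, or inferred from a reporter, remaining cells may be supplying their neighbors. In that situation even a standard early driver can miss a defect that a later one exposes, and you should report only a negative result for the genotype.

Your sorted epithelium removes that worry. You measured the target allele, in the right cells, from before branching through your last time point. With a fraction p of alleles deleted, the null fraction lies between max(0, 2p − 1) and p. At p = 0.99, at least 98% of cells are null, and the exon probe agrees. So yes, the ordinary reading holds, and you can write it up as follows.

1. Show the deletion measurements and probe images beside the morphology. How well drivers perform varies between labs and alleles, so readers should be able to check yours.
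2. Present angles and normalized spacing at each stage against the Cre-only controls, with confidence intervals and the fraction of embryos showing any abnormality.
3. Explain that you chose these traits because the global knockout disrupts them.
4. State the conclusion with its limits: "Epithelial expression of this factor is dispensable for normal pancreatic branch angles and spacing from E12.5 to E14.5."

You need not delay the paper for a second driver or a flox/null cross. Their main value would be to overcome incomplete deletion, which you have already addressed.

Your statement does not extend to later differentiation or adult function. It also leaves open whether a paralog or the mesenchyme compensates for the loss. Combined deletions could test that if it interests you, but the conclusion above stands without them.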